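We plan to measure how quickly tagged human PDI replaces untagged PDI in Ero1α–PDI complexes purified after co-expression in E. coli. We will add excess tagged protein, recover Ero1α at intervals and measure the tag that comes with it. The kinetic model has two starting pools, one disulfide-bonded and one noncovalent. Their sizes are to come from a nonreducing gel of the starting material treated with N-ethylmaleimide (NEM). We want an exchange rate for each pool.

Enter the gel's linked fraction into the model as the minimum size of the bonded pool, and let that pool range up to the whole preparation. Although these complexes contain the partners at about 1:1, only around a sixth runs linked after NEM treatment. About nine tenths does when Cys400, the resolving cysteine that releases partners from PDI's a′ site, is replaced by alanine. Assigning all the unlinked protein to the noncovalent pool could therefore give us a rate for a population that barely exists.

The starting material will be characterized as follows.

1. We will run equal amounts reduced, for the partner ratio, and NEM-treated without reduction, for linkage. If linkage accounts for the associated PDI, the usual gel suffices. A large shortfall calls for the remaining steps.

2. We will prepare separate complexes with PDI C56A and C400A, each lacking one resolving cysteine, and co-express ERp57 as a precaution against misfolding.

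3. Wild-type and mutant samples will receive 20 mM NEM in parallel for 10 minutes at room temperature, followed by nonreducing SDS buffer and 5 minutes at 95°C.

4. Our comparison will use the mutant whose linked band migrates with the wild-type band. For Ero1α this is C400A, since C56A gives a faster, non-native species.

5. If the mutants cannot be made, we will try acid quenching followed by alkylation in denaturant beside the standard preparation, to learn whether it helps with these complexes.

The partner ratio and mutant linkage will be tabulated beside the wild-type minimum, but neither will set a pool size. The ratio counts association of any kind, and the mutation might lock in a normally brief bond.

We will repeat the fit across the allowed range of bonded fractions. If the two rates hold steady, we will report both. Otherwise, we will report only the overall exchange half-time.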